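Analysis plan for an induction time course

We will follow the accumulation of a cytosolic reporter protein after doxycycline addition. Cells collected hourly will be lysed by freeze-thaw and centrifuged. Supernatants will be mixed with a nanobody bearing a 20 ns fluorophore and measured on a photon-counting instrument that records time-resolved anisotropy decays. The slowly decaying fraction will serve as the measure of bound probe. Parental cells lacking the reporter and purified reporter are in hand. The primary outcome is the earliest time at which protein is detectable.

Sample treatment. All lysates will be nuclease-digested before any threshold is fixed. Centrifugation leaves DNA and RNA in solution, where they may impede rotation or capture the dye. Time resolution does not remove this problem, because slowed probe can be fitted as complex.

We will use EDTA-free buffer with 5 mM MgCl2 and a Benzonase-type enzyme, initially for 90 minutes at 37 °C, before the final spin.

Qualification. A same-dye, nonbinding nanobody will be measured in buffer and in lysate incubated with and without enzyme. Digestion will be increased until its slow fraction stops declining, and immunoblotting will verify intact, soluble reporter. Evidence for the benefit is limited and the mechanism is unproven, so we will report our own reduction as nuclease-sensitive background. Any remainder will be examined first with probe-free lysate and then for nonspecific binding.

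Outcome. Control-subtracted slow fractions will be calibrated below saturation using reporter added to digested parental lysate. Onset will be the first time point exceeding 3.3σ/slope, with σ the standard deviation of digested parental blanks. Undigested blanks could set the threshold too high and delay apparent onset.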